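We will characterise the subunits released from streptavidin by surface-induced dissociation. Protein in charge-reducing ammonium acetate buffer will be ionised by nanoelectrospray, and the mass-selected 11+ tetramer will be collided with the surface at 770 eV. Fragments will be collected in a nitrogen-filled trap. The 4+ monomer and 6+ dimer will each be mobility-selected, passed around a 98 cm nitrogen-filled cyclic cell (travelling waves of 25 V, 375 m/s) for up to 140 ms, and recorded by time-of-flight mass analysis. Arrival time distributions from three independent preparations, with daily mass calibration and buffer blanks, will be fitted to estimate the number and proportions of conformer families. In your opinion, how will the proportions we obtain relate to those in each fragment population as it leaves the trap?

Surface-induced dissociation deposits energy in one abrupt collision. The fragments then cool in the trap gas, where any prompt rearrangement is largely completed. Travelling waves subsequently separate the resulting conformers through many low-energy collisions with nitrogen.

Could 140 ms of cycling itself reshape these populations? That would require enough heating to cross unfolding or dissociation barriers, or substantial selective loss of one family. Waves of 25 V at 375 m/s are mild for ions this large, and frequent collisions carry energy away, so extra passes prolong the exposure without progressively raising the temperature. A 4+ monomer of roughly 13 kDa and a 6+ dimer also have little Coulombic drive to unfold. Structures that have survived a 770 eV collision and settled in the trap should remain kinetically trapped, and ordinary transmission losses should affect conformers of the same mass and charge similarly.

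The fitted proportions should therefore closely match those leaving the trap, within fitting and replicate error, for the mobility range selected. Additional passes should mainly improve the separation of families already present.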